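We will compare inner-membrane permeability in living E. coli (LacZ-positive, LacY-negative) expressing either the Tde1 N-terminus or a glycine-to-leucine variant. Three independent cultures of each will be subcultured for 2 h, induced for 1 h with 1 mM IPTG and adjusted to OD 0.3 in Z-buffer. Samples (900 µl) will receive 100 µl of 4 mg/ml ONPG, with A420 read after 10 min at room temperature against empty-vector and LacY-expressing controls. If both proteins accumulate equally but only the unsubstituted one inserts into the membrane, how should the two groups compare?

ONPG passes through outer-membrane porins but crosses the inner membrane poorly without LacY. Because β-galactosidase is cytoplasmic, the rate at which yellow o-nitrophenol forms is limited by substrate entry. The empty-vector cells will define background entry, and the LacY-expressing cells will show the signal when ONPG has ready access to the enzyme.

Dead, leaky cells also hydrolyse ONPG, so could killing produce a misleading difference? Induction lasts only an hour and the assay ten minutes, which leaves limited time for secondary breakdown of cells. More importantly, the two groups share the host, treatment and amount of protein, so any damage from overexpression itself should affect both alike. Extra deaths confined to the unsubstituted group would most plausibly follow from the membrane damage we are measuring. They could enlarge the difference somewhat, but would be unlikely to create it and would not reverse it.

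We therefore expect cells expressing the unsubstituted N-terminus to give a clearly higher A420 than those expressing the leucine variant. The variant should remain near the empty-vector level, while the unsubstituted protein should move the reading towards the LacY control, without necessarily reaching it. We will compare background-subtracted means from the three cultures at their matched density. This pattern will be read as showing that the N-terminus increases inner-membrane permeability and that the substituted glycines are needed for it to do so.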